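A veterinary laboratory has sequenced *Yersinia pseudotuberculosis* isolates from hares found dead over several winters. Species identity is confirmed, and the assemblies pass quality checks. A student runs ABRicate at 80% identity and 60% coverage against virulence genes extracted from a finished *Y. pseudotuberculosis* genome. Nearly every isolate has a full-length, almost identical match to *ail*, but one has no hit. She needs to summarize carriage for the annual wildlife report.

**1. When does a missing *ail* hit say little about carriage?**

It says little when the search cannot recognize the version of the gene in the species being examined. ABRicate with VFDB at these thresholds can miss *ail* in all *Y. enterocolitica* carriers, even as it detects other virulence genes and *ail* in *Y. pseudotuberculosis*. The probable explanation, which has not been tested directly, is that the reference comes from another species and differs too much to pass the cutoff. In that setting, you must test a known carrier of your own species and confirm by annotation before reporting absence.

**2. Does that concern apply to the hare isolates?**

No, it does not. The student's reference genes came from *Y. pseudotuberculosis*, and her isolates belong to that same species. There is no gap between species for the search to bridge. The close, full-length matches across the collection also show that it recognizes this very gene in this very organism. She has no reason to lower the thresholds or reannotate the collection, and she can read the table in the ordinary way.

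**3. How should she produce the summary?**

She should combine the individual reports with `abricate --summary` and make sure each isolate appears once. She then scores an isolate as positive if it has an *ail* hit meeting both thresholds. Percentage carriage is the number of positive isolates divided by the number screened, multiplied by 100. The remaining isolate is recorded as "*ail* not detected in the assembly," the usual wording for a negative from a draft genome. Her methods should give the ABRicate version, the accession of the genome that supplied the references, and both cutoffs. She should report gene carriage without calling the negative isolate harmless, since one marker cannot establish that.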